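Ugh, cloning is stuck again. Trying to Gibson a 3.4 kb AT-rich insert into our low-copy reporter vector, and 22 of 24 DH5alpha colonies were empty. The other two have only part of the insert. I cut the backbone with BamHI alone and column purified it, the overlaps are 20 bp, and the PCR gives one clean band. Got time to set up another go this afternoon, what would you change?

Your main problem looks like backbone background. A single BamHI cut leaves compatible ends that can reclose, and a column doesn't remove uncut plasmid.

This afternoon I'd amplify the backbone with a high-fidelity polymerase from about 1 ng of template, then treat with DpnI and clean up. If you don't have those primers, digest 1 to 2 µg for an hour or two, dephosphorylate and gel purify. Add a second enzyme only if your overlaps will still match the ends.

Use 50 to 100 ng of vector with a two- to threefold molar excess of insert for 60 minutes at 50°C. If the finished construct has no BamHI site, clean up the assembly and recut with BamHI before transforming to remove empties. Plate a no-insert control too, so tomorrow's counts tell you whether screening is worthwhile.

The partial clones could reflect misannealing or selection against the insert, since AT-rich DNA often acts as a promoter in E. coli. Recover and grow at 30°C, use NEB Stable or a similar strain if available, and pick the small, late colonies too.

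Check the overlap melting temperatures now, and order primers for 35 to 40 bp overlaps if either is below about 50°C. If deletions persist, sequence a couple to find the breakpoints and try a vector with terminators flanking the insert.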